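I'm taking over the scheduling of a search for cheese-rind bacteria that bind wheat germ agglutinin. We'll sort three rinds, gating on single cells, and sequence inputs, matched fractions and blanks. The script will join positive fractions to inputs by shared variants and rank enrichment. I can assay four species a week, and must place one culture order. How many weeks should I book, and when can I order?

Clumps carrying bystanders are the obvious worry, but the single-cell gate should largely deal with them.

The join matters more, because it makes appearing in one table a condition of being considered at all. A condition like that selectively removes whatever is real but hard to detect. In extract screens for proteins binding the signal molecule pppGpp, true binders can sit just under the hit line, probably owing to background, and never reach follow-up.

My equivalent would be a species too rare to show in unsorted rind. Gut sorts can lose binders this way, and I suspect that rinds could too. I'd then book too little time and spend my only order on an incomplete set.

I'll order only after extracting the variants that recur in positives without appearing in inputs. They get no enrichment score, and lower priority if blanks or negatives contain similar levels. Possibly coming from someone's hands is no evidence against binding. I'll book two assay weeks, one for four ranked species and one for four of these, plus a third for repeats, testing each pure culture with and without competing sugar.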